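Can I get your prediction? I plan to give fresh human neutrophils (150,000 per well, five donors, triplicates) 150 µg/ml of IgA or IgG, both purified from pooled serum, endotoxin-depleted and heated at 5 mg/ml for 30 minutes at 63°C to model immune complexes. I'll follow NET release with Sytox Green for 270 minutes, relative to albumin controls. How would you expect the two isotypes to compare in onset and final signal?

I picture a freshly isolated neutrophil settling in the well and meeting aggregates within minutes. IgA clusters its FcαRI, which signals strongly through the associated FcRγ chain. IgG engages FcγRIIa and the abundant FcγRIIIb, which has no signalling tail of its own. Both can trigger an oxidative burst, but clustered IgA is generally the stronger stimulus for these cells. Over the next hour or more, chromatin decondenses and membranes fail, and only then does Sytox reach the DNA.

I wonder whether the cell meets comparable particles in the two conditions. Identical heating need not aggregate IgA and IgG equally, and monomeric IgA does not activate the receptor as clusters do. To reverse my prediction, the IgA would have to remain largely unaggregated. At 5 mg/ml and 63°C, I expect enough aggregation for 150 µg/ml to be stimulatory, so this should mainly affect the size of the difference. A size-exclusion profile would show how well matched they are.

I also ask whether the cell is still healthy while I measure it. Waiting on the bench and adhering to plastic can prime it, and eventually it will die and admit the dye without making a NET. However, promptly used neutrophils mostly stay intact for 4.5 hours, and early apoptotic cells still exclude Sytox. The albumin wells should capture that modest background, while a look at the final wells would confirm spread chromatin.

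I expect both isotypes to rise above albumin, with IgA giving the steeper curve and the higher signal at 270 minutes. As a rough estimate, IgA should separate from background at one to two hours, with IgG doing so at a similar time or somewhat later. I am more confident of the final ranking than of the difference in onset, and donors should vary more in amplitude than in order.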